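Leaving arginine refolding buffer alkaline

When Streptomyces griseus chitinase C, which has three disulfides, is refolded from inclusion bodies by dialysis out of urea, expect arginine to stop suppressing aggregation if you titrate the buffer back down. This rests on bench experience, with no established pH cutoff.

Arginine free base raises 20 mM phosphate from pH 8 to about 10–10.5, so a recipe's nominal pH can be two or more units below its working value. That alkalinity is part of what prevents aggregation, and the habit of adjusting pH last removes it. Whether high pH alone would do as well is not established. Either way, set the phosphate pH first, add arginine, and leave the buffer untitrated. Use the free base, since the hydrochloride does not raise the pH. Record the pH before and after the addition.

One workable route starts with protein solubilized in 6 M guanidine hydrochloride, reduced with 10 mM DTT and purified by its His tag into 6 M urea. Use fresh urea solutions. Stirring on ice, make three successive 1:1 dilutions at 0.5 mL/min with 20 mM Tris-HCl pH 8 and 0.3 M NaCl, containing 2 M, 1 M and again 1 M urea. Then add half a volume of the first dialysis buffer below, supplemented with 0.2 M arginine. Aim for about 0.2–0.5 mg/mL protein going into dialysis.

Make both dialysis baths from 20 mM potassium phosphate and 50 mM NaCl, and keep them cold. Set the first to pH 8.0, add 20 mM arginine (3.48 g/L), and dialyse for 16 hours. Set the second to pH 7.4, add 50 mM arginine (8.71 g/L), and dialyse for 6–12 hours. Once folded, the chitinase keeps near-native secondary structure in plain pH 8 phosphate.

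The effect is known for this chitinase in weak phosphate buffer. It is not established for other proteins, including alkali-sensitive ones, or for higher arginine concentrations held at pH 8. Adjusting pH last remains right when a protocol specifies the final pH with arginine present, or when your protein already refolds well that way.

Before committing a batch, refold aliquots in untitrated buffer and buffer returned to pH 8, comparing turbidity and total activity at one assay pH. If both fail, lower the protein concentration or screen other additives. Otherwise, use pH 8 unless untitrated buffer recovers more activity. If you cannot test, leave this chitinase's buffer untitrated and follow other proteins' usual protocols.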